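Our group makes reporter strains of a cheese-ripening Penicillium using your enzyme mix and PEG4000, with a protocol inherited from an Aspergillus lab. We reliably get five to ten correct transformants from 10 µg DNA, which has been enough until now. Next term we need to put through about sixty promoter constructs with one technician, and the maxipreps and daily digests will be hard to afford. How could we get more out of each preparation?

I'd make large protoplast batches, freeze them in aliquots and shrink the reactions. You only need about three independent transformants per construct, so even a modest efficiency gain could eliminate the maxipreps.

Pilot these with one construct before term:

- Freeze protoplasts at about 10⁸/mL in sorbitol and calcium buffer with 7% DMSO, cooling slowly to −80°C. Compare thawed with fresh, as some loss is normal.
- Try 1, 3 and 10 µg DNA with 50 µL protoplasts, scaling the PEG accordingly. Yield often plateaus, and column minipreps can supply the lower doses.
- Compare circular plasmid with a linear cassette, which often integrates better and can be made by high-fidelity PCR.
- Digest young germlings with your usual and half-strength enzyme, sampling hourly. Choose by regenerating colonies, because overdigested protoplasts can look fine.
- Compare 25, 40 and 60% PEG4000, and allow overnight recovery before overlaying any antibiotic.
- Cross those PEG levels with sorbitol, sucrose and mannitol at 1.1 M in both the buffer and PEG solution, warming the mannitol to dissolve it. The sugar strongly affects yield in some fungi, though sorbitol may already suit yours. Choose by transformant count, since regeneration can favour a different sugar.

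Then run twelve constructs weekly for five weeks, with a reference promoter and a no-DNA control each time. If freezing costs too much efficiency, one fresh digest weekly could serve all twelve.

Target one locus if you can, since position and copy number distort promoter comparisons. Cas9 or a ku70 deletion helps considerably. If yields stay low, AMA1 plasmids usually give far more colonies from little DNA, but their variable copy number suits only a first screen, with hits confirmed by integration.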